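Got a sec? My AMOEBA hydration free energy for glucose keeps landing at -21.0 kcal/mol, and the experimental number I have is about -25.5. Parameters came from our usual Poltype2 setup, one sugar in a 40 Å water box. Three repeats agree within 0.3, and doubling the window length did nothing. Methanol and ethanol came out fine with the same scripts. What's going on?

My best bet is hydroxyl quadrupole scaling. The usual Poltype2 workflow cuts oxygen quadrupoles to 0.7 (sometimes 0.6) of their gas-phase values. That suits small alcohols like methanol and ethanol, but weakens hydrogen bonding by roughly 1 kcal/mol at each of glucose's five hydroxyls, about your gap.

Compare your final oxygen quadrupoles with the unscaled ones. If reduced, divide every component by the applied factor, for glucose only, and rerun, weighting the anomers 36% alpha and 64% beta. Revalidate above about 0.5 mol/kg, where full quadrupoles worsen already slow diffusion.

Glucose is barely volatile, so also check how -25.5 was derived and its uncertainty.

If the gap remains, compare AMOEBA and QM energies for about ten conformers and several glucose-water dimers:

- Weak dimers implicate nonbonded terms. Refit multipoles across several conformers with exposed hydroxyls, then redo the torsions.
- Good dimers with misranked conformers implicate torsions or polarization groups. Refit offending torsions and restart the gas leg from different rotamers.

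If both pass, validate against solution densities and osmotic coefficients before tuning to that reference.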